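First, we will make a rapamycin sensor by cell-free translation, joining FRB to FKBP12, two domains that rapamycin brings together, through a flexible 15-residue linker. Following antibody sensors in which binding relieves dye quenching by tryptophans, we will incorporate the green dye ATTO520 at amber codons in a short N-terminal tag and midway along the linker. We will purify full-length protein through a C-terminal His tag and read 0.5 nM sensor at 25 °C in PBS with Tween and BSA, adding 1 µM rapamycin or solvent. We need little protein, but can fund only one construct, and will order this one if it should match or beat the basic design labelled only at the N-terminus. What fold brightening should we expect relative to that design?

Fold brightening is bound fluorescence divided by unbound fluorescence, so a second dye helps only if its quenching is also relieved by rapamycin. In antibody sensors, dye nestles against tryptophans around the variable domain interface and is expelled on binding. FRB and FKBP12 each have a tryptophan at the rapamycin site, so something similar is plausible, but a dye midway along a flexible linker need not respond as the terminal dye does.

If the dyes act independently, the combined response is their average, weighted by unbound brightness. For illustration, a terminal dye rising from 0.25 to 1 gives fourfold brightening. Adding a linker dye that stays at 0.5 gives 1.5 divided by 0.75, or only twofold.

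The two ATTO520 molecules could also stack into a dark dimer, which would improve the response if binding separated them. However, FRB is a four-helix bundle whose ends lie close together. With FRB first, the tag and linker emerge near each other, and rapamycin barely changes that fold. Both dyes are on flexible tethers, so they could remain paired after the domains close. Tension in the linker might part them, but nothing in the design ensures it. Persistent pairing would darken the bound state and compete with the tryptophan contact that supplies the response.

Double amber suppression will lower the yield, but little protein is needed, and the C-terminal His tag excludes products that stop at either codon. Incomplete binding is also unlikely to matter, since 1 µM rapamycin far exceeds both the sensor concentration and the nanomolar range needed for closure. At 0.5 nM, bridging between sensors should be minor.

Expect less brightening than from the basic design, roughly half to four fifths of its fold change, with a risk of almost no response. The direction is moderately likely and the size is only a rough estimate, since favourable dye separation remains possible. With funding for one construct, order the version labelled only at the N-terminus.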